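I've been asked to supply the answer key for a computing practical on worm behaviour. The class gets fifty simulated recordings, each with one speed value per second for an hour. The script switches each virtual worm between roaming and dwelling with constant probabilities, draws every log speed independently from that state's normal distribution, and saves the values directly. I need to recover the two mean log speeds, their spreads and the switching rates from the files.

With filmed worms, I would be wary of Gaussian emissions. Tracking errors and sudden movements create outliers that survive a log transform, and one such frame can force a false switch. That is when Student's t emissions, a shared covariance and a fixed switching penalty are useful.

Here, though, every log speed comes straight from a normal distribution, with no camera or tracker in between. There is no extra source of outliers, and an unusual value carries exactly the evidence that a Gaussian likelihood assigns it. The ordinary model matches the process that made the data.

So I'll fit a two-state Gaussian hidden Markov model to log speed by Baum-Welch, treating the recordings as separate sequences and letting the means, variances and transition probabilities all vary. I'll try several starting points, keep the fit with the highest likelihood, and call the faster state roaming. Then I'll compare the estimates with the script's settings, expecting agreement within sampling error, and write them into the key.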